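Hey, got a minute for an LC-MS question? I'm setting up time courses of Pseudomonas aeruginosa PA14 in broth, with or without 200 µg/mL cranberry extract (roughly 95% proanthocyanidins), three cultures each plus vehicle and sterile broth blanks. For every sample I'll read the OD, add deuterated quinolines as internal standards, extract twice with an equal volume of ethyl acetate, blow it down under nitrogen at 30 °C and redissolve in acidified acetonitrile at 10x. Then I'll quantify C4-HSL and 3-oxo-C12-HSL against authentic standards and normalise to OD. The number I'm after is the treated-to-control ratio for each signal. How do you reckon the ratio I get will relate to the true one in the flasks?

Let's imagine we get a false drop in signal, with clean blanks and steady internal standards. Working backwards, we would need something that affects AHLs only in treated samples and spares the quinolines.

One candidate is proanthocyanidin holding AHLs in the water. We have roughly 0.7 mM of flavanol units, but tannins grip proteins and polymers through many contacts, and a small neutral lactone offers few. Ethyl acetate also pulls on any reversible complex twice. If we take a rough partition coefficient of 2 for C4-HSL, we recover 89%, and even with a fifth bound we recover 85%. To halve recovery, we would need more than 80% bound, which is implausible. The greasier 3-oxo-C12-HSL might bind more, but it also favours the solvent far more strongly.

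Next, we look at the ion source. Small cranberry phenolics can extract and suppress the early-eluting C4-HSL, unnoticed by later-eluting quinolines. However, the larger oligomers mostly stay in the water, and the rest would have to co-elute and add substantially to the broth background that both groups share. A modest bias is possible, but a severalfold one is unlikely with reasonable retention.

Finally, we go back to the flask, where the lactone rings open as the broth turns alkaline. That loss cancels if both groups follow similar pH curves, and this little extract is unlikely to shift pH much unless it changes growth. Any resulting loss in the flask would also be a real concentration difference.

So we should expect the measured ratio to track the true one for both signals, with shared losses cancelling and C4-HSL a little less certain. We should blank the OD against broth containing extract and process samples promptly. If the effect is only 10–20%, spiking both AHLs into treated and control spent medium will check recovery and suppression together, but the plan is sound as it stands.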